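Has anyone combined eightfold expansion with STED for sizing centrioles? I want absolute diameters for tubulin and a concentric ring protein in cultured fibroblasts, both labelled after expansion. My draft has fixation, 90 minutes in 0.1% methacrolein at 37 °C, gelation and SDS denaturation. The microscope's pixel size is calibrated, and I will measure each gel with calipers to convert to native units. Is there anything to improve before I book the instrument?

Shorten the methacrolein incubation to between seven and ten minutes. Keep your concentration and temperature, draw off the solution as soon as time is up, and rinse two or three times in PBS, 5 minutes per rinse. Keep this ahead of gelation, since combining the two can leave tubulin staining broken.

Calipers only tell you how far the gel swelled. With prolonged anchoring, compact assemblies lag behind it, probably because they are overfixed. The loss in diameter is around 15% by 20 minutes, and by three hours a centriole grows only about fivefold inside an eightfold gel. STED would give you a sharp image of an undersized ring. The loss at 90 minutes is not well established, so don't try to correct for it arithmetically.

Support for the exact timing is thin, so verify it on about 20 end-on centrioles, measured at the same level:

Local expansion = mean expanded tubulin diameter ÷ independently established native tubulin diameter.

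This should agree with your caliper factor. Also look for continuous staining and a preserved diameter ratio between two known concentric structures.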